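On barely damp filter paper, Impatiens buds need about six days with Agrobacterium to acquire new genes efficiently. Nobody knows why they take so long. After the customary two or three days, few or none are transformed, and receptive tissue appears resistant. Any test timed for quick responders can misclassify slow ones in this way.

**Worked case**

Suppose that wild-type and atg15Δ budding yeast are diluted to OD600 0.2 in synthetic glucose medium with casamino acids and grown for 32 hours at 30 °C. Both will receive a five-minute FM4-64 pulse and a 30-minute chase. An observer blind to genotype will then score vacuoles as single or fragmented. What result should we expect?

The plan inspects aged and impaired cells once, after an interval suited to vigorous ones. A single early observation cannot separate what is unfinished from what is impossible.

The chase corresponds to the buds' time with bacteria, and a red vacuolar rim to successful gene transfer. At 32 hours these cultures are entering stationary phase, and much of the dye will still be at the surface or in endosomes. Expect too many cells to be scored as fragmented. The comparison with plants ends there, because the two yeast strains run at different speeds, and one common extension may leave a false difference between them.

Although 30 minutes suffices in log phase, allow about three hours for early stationary wild type. Delivery in atg15Δ, as in pep4Δ, is slower again and often incomplete at that point. These timings are approximate and unexplained.

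Pulse at 2 µM, use spent medium throughout, and pilot mutant chases of three, four and five hours. Select each strain's shortest chase giving dependable rims. If none does, locate vacuoles by transmitted light and report the incompletely labelled fraction.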